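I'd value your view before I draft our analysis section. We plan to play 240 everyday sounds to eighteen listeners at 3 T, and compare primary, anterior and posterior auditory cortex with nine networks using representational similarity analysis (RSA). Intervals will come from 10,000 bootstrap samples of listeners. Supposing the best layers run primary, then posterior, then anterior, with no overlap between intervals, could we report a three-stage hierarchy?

Every one of those samples is scored the same way. Resampling measures the variation you allow into it, so uncertainty from a fixed analytical decision goes uncounted, and fine distinctions look safer than they are. Chemists run into this when calculating whether excited rings are aromatic. Strong cases keep their labels across methods, but borderline ones switch even when a calculation's own diagnostic looks healthy.

Your fixed decision is RSA, which holds a layer's brain-irrelevant features against it. Regression can suppress those features and often chooses other layers. Your anterior and posterior regions could separate cleanly under RSA alone, leaving you with one stage too many.

A best layer can be highly reproducible across people and still depend heavily on the metric, so add cross-validated voxelwise ridge regression. Compare the two metrics' agreement on relative depth with each one's agreement between listener halves. Then test each regional difference under each metric, using paired signed-rank tests across networks. Non-primary cortex usually comes out deeper than primary under both, but the order among non-primary regions is less secure. Report three stages only if both metrics show all three, and otherwise keep to the ordering they share.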